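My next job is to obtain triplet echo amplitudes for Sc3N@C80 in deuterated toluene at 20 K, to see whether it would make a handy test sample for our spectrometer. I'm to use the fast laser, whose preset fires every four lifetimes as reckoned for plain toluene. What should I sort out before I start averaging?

Four lifetimes leaves me no margin. The yttrium analogue, also hydrogen-free, appears to live about a third longer in deuterated toluene. That isn't established for scandium, but any lengthening would leave more triplets to distort the following shot. Scandium's much shorter lifetime doesn't protect me when the laser is correspondingly fast.

I'll track this tube's echo over five expected lifetimes after the flash, fit the slow tail for τ, and keep halving the rate until τ and the per-shot amplitude stay put. Then I'll cap the preset at 1/(5τ).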